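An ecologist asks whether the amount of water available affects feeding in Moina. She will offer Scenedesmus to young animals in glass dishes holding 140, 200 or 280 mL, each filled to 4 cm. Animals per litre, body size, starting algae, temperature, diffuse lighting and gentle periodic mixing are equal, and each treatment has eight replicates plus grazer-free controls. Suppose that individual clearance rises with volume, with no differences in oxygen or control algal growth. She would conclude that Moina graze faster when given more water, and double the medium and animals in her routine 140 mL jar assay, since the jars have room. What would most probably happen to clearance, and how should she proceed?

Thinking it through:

The natural expectation is that more water means faster grazing, so a fuller jar should raise clearance. Is the dish result itself doubtful? I don't think so. Density, size and food are matched, replication is good, and the controls argue against oxygen or algal growth effects.

But how would a Moina sense total volume? It meets food, neighbours and boundaries. At a depth of 4 cm, her dishes have floor areas of 35, 50 and 70 square centimetres. The larger volumes are simply wider. From smallest to largest, side wall per millilitre falls by about 30 percent. If meeting the glass or lingering beside it interrupts feeding, wider dishes would give higher clearance.

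Does filling a jar reproduce that? No. Its width stays fixed and its depth doubles. Side wall per millilitre is unchanged, so the likely benefit is missing.

Could clearance even fall? Yes. Cladocerans often gather near the surface or bottom. In her dishes, the number of animals per unit of horizontal area was constant. In the fuller jar it doubles. Any such layer becomes more crowded, and its food is depleted faster between mixings. Diffuse light and stirring should soften this, but they may not remove it. I find a response to vessel shape more believable than a response to volume itself, though her design cannot separate them.

So I expect clearance per animal in the fuller jar to stay level or fall. I am fairly confident that the gain will not transfer, and less sure of an actual decline. She should keep the routine assay at 140 mL for now. Before changing it or crediting volume, she should compare 140 and 280 mL at equal density, reaching the larger volume once by widening and once by deepening.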